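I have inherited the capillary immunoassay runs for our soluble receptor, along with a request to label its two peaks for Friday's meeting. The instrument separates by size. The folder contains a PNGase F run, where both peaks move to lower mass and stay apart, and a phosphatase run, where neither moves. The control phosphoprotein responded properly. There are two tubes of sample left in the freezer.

I can't cross off phosphorylation yet, since no sample received both enzymes. These capillaries measure mobility just as a gel does, so glycans could obscure a small shift. The phosphate might also be inaccessible until the receptor is unfolded or deglycosylated. The control only tells me the enzyme works.

I'll denature one tube, quench the SDS with nonionic detergent, and apply PNGase F. Then I'll incubate matched halves with and without phosphatase. If only the treated half gives one peak containing roughly both areas, I'll label the difference as probable phosphorylation.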